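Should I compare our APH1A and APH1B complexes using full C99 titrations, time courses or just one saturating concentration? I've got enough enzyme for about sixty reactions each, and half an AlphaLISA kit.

Use titrations, after a short time course, because one saturating concentration would hide a Km difference.

Per complex, spend six reactions checking linearity at three times with low and high C99. Then run eight concentrations, roughly 25 nM to 3 µM, in duplicate on three days, leaving six reactions for inhibitor blanks. Run both complexes together, and normalize to mature complex, for example by presenilin fragment blotting. Purify C99 just before each run, since frozen stock can give erratic bead signals at low substrate. Standards miss this, so check that low-substrate reactions dilute proportionally.

That needs about 190 detection wells including standards and dilutions, so use 10 to 20 µL in 384-well plates to stretch the kit.

If your real question is Aβ length, where APH1 variants are known to differ, choose one saturating concentration and measure Aβ38, 40, 42 and 43 instead, which requires additional antibodies.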